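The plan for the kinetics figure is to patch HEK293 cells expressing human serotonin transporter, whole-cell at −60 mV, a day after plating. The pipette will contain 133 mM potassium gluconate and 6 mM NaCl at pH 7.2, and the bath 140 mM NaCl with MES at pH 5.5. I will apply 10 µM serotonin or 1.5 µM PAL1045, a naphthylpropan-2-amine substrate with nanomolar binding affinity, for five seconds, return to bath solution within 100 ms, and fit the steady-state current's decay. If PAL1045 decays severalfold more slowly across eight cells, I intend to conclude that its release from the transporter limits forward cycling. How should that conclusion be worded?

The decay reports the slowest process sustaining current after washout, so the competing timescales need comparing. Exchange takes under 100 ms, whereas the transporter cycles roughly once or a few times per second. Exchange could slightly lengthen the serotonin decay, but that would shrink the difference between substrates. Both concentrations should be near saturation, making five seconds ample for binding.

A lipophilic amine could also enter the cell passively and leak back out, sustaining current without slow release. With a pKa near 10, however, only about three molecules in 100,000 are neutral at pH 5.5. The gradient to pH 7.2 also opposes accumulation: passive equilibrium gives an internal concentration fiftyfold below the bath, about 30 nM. That estimate assumes the only store is free drug that entered passively. Yet the transporter also imports PAL1045 for five seconds, and a naphthyl compound can partition into membranes. Would the escaping drug be negligible to a site with nanomolar affinity? Bulk exchange time does not give the concentration at the membrane, so repeated binding and cycling remain possible.

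Comparing timescales goes no further than that. What has been reported experimentally for such substrates, and could not be predicted here, is that acidification may leave enough rebinding to create the full gap from serotonin. Findings are mixed across laboratories, which makes a direct test necessary. Excess competitor supplies one: it prevents new binding while already loaded transporters finish their cycle.

The conclusion that release limits cycling should be withheld, because it risks describing a washout artefact. Measure both decays on switching directly into 100 µM cocaine at pH 5.5. If PAL1045 remains slower, report evidence for slow release or an associated conformational step. If the rates converge, attribute the slow decay in buffer to rebinding.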